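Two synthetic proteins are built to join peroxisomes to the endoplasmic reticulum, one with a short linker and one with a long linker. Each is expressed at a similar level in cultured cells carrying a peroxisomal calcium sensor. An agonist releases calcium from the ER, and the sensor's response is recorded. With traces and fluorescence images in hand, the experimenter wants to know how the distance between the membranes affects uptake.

Each response depends jointly on native contacts, tether delivery, peroxisome position and gap width. A linker can alter the last three, so equal expression cannot isolate width.

Native contacts can mask differences, so test both tethers and a non-bridging control with ACBD5 intact and depleted. Using calcium rises from independent transfections, estimate:

Interaction = (long − short) when depleted − (long − short) when intact.

Delivery and position remain, so recalculate at comparable peroxisomal tether signal and distance from the nucleus. This matching is unvalidated, and even a surviving difference remains a construct effect without measured gaps.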